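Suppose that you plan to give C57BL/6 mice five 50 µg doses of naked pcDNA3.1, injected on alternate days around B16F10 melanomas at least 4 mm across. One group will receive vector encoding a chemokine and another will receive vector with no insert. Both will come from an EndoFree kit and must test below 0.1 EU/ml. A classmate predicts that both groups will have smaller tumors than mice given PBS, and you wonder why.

**Is the classmate right about the empty vector?**

Yes. Kit-only pcDNA3.1 slows these melanomas despite passing the endotoxin test, whereas vector further extracted with Triton X-114 has minimal activity.

**What causes the slowing?**

The cause is unsettled. The detergent may remove an immunostimulant that the assay misses, but mild, variable activity of the DNA itself could give the same pattern.

**What should you do?**

Judge the chemokine against identically prepared empty vector. If that control slows growth, repurify both plasmids with Triton X-114 before attributing anything to CpG motifs.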